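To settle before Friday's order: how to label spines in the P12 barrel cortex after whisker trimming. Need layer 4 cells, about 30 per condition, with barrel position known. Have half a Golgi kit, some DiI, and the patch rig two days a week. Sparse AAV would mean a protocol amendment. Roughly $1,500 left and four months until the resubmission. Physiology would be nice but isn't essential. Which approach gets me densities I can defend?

I'd use biocytin fills on the rig. You can target layer 4 cells in barrels visible in the living slice, with physiology as a bonus. At three or four good fills a day, 60 cells takes eight to ten weeks, so arrange litters now. Aim for eight pups per condition and analyze by animal.

Cut 300 micrometer slices, using an across-row plane if you spared some rows. Fill with 0.3 percent biocytin for 15 minutes, photograph the pipette position, withdraw slowly and fix overnight. Match time since slicing across conditions, since slicing can add spines, and count blind from confocal stacks.

On Friday, order biocytin, fluorescent streptavidin and antifade mountant, which should leave roughly half your money for imaging. DAPI will confirm the barrel walls.

Try your DiI on spare, lightly fixed tangential sections during the first fortnight, and switch if you recover fewer than six cells a week. It avoids acute slicing artifacts, though isolating cells is harder. Golgi is patchy at P12 and undercounts thin protrusions, and the AAV amendment would eat your schedule.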